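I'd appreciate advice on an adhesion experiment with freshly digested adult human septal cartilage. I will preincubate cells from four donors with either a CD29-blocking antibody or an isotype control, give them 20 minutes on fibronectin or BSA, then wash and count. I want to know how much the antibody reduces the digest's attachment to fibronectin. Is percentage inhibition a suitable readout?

Yes. Trouble arises when adherent septal cells are treated as rare progenitors, because about half the digest sticks, and any benefit of selection varies by lab and needs local testing. Your question concerns attachment itself, which your counts measure directly.

Use equal cell inputs and identical washes, and confirm that control attachment clearly exceeds the BSA background. Subtract each treatment's BSA count from its fibronectin count, then calculate inhibition as 100 × (1 − corrected antibody count/corrected isotype count). Run the assay as designed and summarise inhibition across donors.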